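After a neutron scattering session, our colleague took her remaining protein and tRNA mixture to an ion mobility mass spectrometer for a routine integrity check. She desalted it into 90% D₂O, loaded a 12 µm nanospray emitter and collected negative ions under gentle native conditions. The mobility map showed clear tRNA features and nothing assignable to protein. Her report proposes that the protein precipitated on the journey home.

The report needs a solvent control. Heavy water can almost abolish protein anion signals, apparently through extensive sodium attachment, yet leave RNA visible. This arises during spraying, ahead of the mobility cell, and desalting does not prevent it.

She should exchange a portion into H₂O, match concentration and emitter size, and measure both portions repeatedly in each polarity. If the protein returns, chiefly in negative mode, it was being suppressed. Few proteins have been characterized this way, so that check matters. Where D₂O must stay, a 1 µm emitter or ammonium acetate should help. Source activation also helps, but can alter the conformations she measures.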